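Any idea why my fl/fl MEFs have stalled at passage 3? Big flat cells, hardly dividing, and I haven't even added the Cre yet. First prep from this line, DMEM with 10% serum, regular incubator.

This is most likely senescence from oxygen stress. MEFs accumulate damage in a regular incubator, and although passage 3 is early, sparse plating or a harsh prep can bring it forward. I'd consider these causes in order.

1. Culture stress fits best, especially after hard splits. Use 3 to 5% oxygen if available, split no more than 1:3, and keep cells above roughly 30% confluence. Start from E13.5 embryos with only 10 to 15 minutes in trypsin.
2. Poor serum or mycoplasma can also stall growth. Test the supernatant, discard positive cultures, and borrow a serum lot known to support MEFs.
3. The floxed allele could be hypomorphic, particularly if it retains neo. This is less likely if fl/fl mice are healthy, but check protein levels and remove any FRT-flanked cassette with Flp.

To separate these, prepare individual embryos from an fl/+ intercross. If every genotype stalls, blame the conditions, and if only fl/fl does, suspect the allele.

I wouldn't use the stalled cells, since they rarely recover and would mask a growth phenotype. Freeze plenty of the new prep at passage 1 and add Cre by passage 2, including Cre-treated wild-type cells because Cre itself slows growth. SV40 large T immortalization is a good fallback unless you study p53, Rb or proliferation.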